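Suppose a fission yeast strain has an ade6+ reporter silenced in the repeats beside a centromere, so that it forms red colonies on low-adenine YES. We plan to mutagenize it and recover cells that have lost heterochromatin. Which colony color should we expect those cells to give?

Pigment accumulates when Ade6 activity is scarce, so desilencing lightens colonies. Predicting white assumes that complete desilencing removes all pigment. Yet losing all H3K9 methylation leaves colonies pink when the endogenous allele is the deletion ade6-DN/N, and faint pink to nearly white with missense ade6-m210. Color therefore reflects the background too, and extra whiteness does not establish greater loss.

It follows that the target shade must come from a known complete loss. Since results differ between labs, plate the methyltransferase mutant clr4∆ carrying your allele. Pick its matches, store whiter colonies separately, and confirm by reporter RT-qPCR.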